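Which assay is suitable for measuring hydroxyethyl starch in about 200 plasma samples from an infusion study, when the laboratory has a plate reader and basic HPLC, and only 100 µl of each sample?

I'd use ethanol precipitation, acid hydrolysis and an o-toluidine assay on the plate reader. It is cheap, handles 200 samples in about a week, and lets you run duplicates of 20 µl with enough left for a repeat.

Unlike hexokinase or glucose oxidase, o-toluidine also detects hydroxyethylated glucose. Circulating HES becomes more substituted even during infusion, so enzyme kits calibrated against the bag can read roughly 15 to 25% low from the first sample onwards. The size may differ with species and product, so don't apply a fixed correction.

As a starting protocol, heat 20 µl of plasma with 60 µl of 30% KOH at 95 to 100 °C for 30 minutes in a screw-cap tube. Cool, add 1 ml of ethanol and leave overnight at 4 °C. Spin at about 15,000 g for 15 minutes, wash with cold ethanol and dry. Hydrolyse the pellet in 100 µl of 2 M HCl at 100 °C for two hours, neutralise with NaOH and make up to 300 µl with water. Heat 50 µl with 500 µl of 0.6 M o-toluidine in acetic acid at 100 °C for 20 minutes. Use a fume hood, as the reagent is carcinogenic and corrosive. Cool and read at about 630 nm in a sealed, acid-resistant plate.

Make standards from the infused product in ice-cold blank plasma, covering roughly 0.5 to 25 mg/ml, and process them immediately with every batch. Include low and high QCs, and keep each subject's samples together with their pre-infusion blank.

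Before committing the study samples, aim for spike recovery of 90 to 110% and duplicates within 10%. Precipitation can lose small fragments formed in the circulation, so also compare a few late samples with direct hydrolysis, correcting for free glucose and baseline background. If the direct results are clearly higher, use that method throughout.

Anthrone on the washed pellet, read at about 620 nm, is a good alternative, though it means handling hot, concentrated sulphuric acid. HPLC is worthwhile mainly if you need molecular size distributions, and requires a size exclusion column and refractive index detector because HES barely absorbs UV.

The pellets can be almost invisible, so mark the outward side of each tube before spinning.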